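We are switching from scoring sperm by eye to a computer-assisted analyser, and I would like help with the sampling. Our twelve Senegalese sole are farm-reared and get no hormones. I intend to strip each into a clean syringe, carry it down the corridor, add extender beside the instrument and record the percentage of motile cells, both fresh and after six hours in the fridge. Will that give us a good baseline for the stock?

Your baseline would come out low. Cultured sole milt that waits a few minutes undiluted is less motile and keeps less well than milt drawn straight into extender, and the analyser will simply record that loss. Move the dilution to the tank. Load each 1 ml syringe with 200 µl of modified Leibovitz medium before touching the fish, then draw 50 µl of milt directly into it. Carry it down the corridor on ice, aim to take the first recording within 30 minutes, and hold the remainder at 4°C for the second.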